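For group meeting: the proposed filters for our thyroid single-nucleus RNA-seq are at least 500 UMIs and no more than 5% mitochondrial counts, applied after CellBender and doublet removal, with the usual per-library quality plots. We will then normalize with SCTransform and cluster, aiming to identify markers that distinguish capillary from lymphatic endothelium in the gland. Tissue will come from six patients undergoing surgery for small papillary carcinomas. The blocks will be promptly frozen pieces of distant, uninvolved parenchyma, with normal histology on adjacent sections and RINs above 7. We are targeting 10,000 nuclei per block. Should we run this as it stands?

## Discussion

To yield markers, both endothelial types have to survive isolation and filtering, form recognizable clusters, and show differences that belong to their own transcripts. I'll start with the filters. Endothelial nuclei tend to contain less RNA than epithelial nuclei, so a high threshold could remove them, but 500 UMIs is fairly permissive at ordinary sequencing depth, and the quality plots should show whether it cuts into a real population. A 5% mitochondrial limit can discard healthy whole cells in some tissues. In nuclei, however, those reads mostly represent cytoplasmic carryover, so the limit seems reasonable.

Could follicular RNA swamp the comparison? Thyroglobulin transcripts will be abundant in the background, but CellBender and doublet removal address that, and any residue would be easy to recognize. Tumor effects or thyroiditis could alter the endothelium, yet distant sampling from small carcinomas and normal adjacent histology make both minor concerns. Prompt freezing and the RINs argue against serious degradation.

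Next I wonder about numbers, since lymphatic nuclei will be the scarcer group. From 60,000 nuclei, even a hypothetical share of half a percent gives 300 before losses. That should resolve strong markers, and six patients allow consistency across donors to be judged, although subtle differences may be missed.

That leaves identity. Thyroid capillaries are fenestrated and can express FLT4, which is often treated as a lymphatic marker. This would matter if cells were being selected on that gene alone, but clustering uses the broader transcriptome. PROX1, CCL21 and MMRN1 together should still distinguish lymphatics from capillaries rich in FLT1 and PLVAP, and I see no reason for SCTransform to erase so large a lineage difference.

I am fairly confident that none of these risks warrants changing the design. Yes, run it as it stands.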